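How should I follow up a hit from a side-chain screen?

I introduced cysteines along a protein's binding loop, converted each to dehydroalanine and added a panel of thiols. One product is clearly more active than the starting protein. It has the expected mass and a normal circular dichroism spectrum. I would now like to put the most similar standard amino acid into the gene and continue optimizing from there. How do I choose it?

Choose by charge and size, such as lysine for a cysteamine adduct, but plan on losing the gain. The mutant could even fall below your starting protein if the loop tolerates substitutions poorly.

Dehydroalanine has no stereocenter at its alpha carbon, so adding a thiol produces a D/L mixture. A ribosome supplies only L. Your activity might come from the D epimer or from a subtle loop rearrangement during the reactions. Both explanations remain unproven, and your mass and spectrum rule out neither.

Before changing course, assay four samples together over the same concentrations: the starting protein, the hit, the encoded substitute and the substitute exposed to the full chemical procedure. That fourth sample reveals whether processing alone improves activity, although you should not count on it rescuing the mutant. Adopt the substitute only if both potency and mechanism agree with the hit.

Meanwhile, keep modifying the cysteine precursor and optimize with closely related thiols. Some mimics do behave like natural residues, and there is too little evidence to give you odds.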